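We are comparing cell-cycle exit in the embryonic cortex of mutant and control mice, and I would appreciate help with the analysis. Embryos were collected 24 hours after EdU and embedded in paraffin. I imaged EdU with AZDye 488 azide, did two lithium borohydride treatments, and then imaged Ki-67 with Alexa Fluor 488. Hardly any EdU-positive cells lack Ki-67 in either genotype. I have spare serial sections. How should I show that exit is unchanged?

You will need to restain before comparing genotypes. EdU clicked with AZDye 488 is still strong after two borohydride treatments, although Alexa Fluor 488 on an antibody fades readily. A neuron that has lost Ki-67 will thus still glow in your second image. That could hide even a large difference, so treat the present exit fractions as uninterpretable.

First, and above all, separate the signals on your spare sections. Once you have clicked, assign green to EdU alone and detect Ki-67 in far-red. Should you need the green antibody, stain and image it before the click, apply lithium borohydride at 1 mg/mL for 15 minutes, and make sure the nuclei are dark before detecting EdU. This pretreatment does not noticeably weaken the reaction.

Second, make the click mixture in PBS with 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid, and incubate for 30 minutes. Avoid increasing the azide to 2–10 µM, which adds background.

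Third, match nuclei between rounds using a lasting DNA stain such as Vybrant DyeCycle Violet. You only need to stain DNA and EdU once.

Fourth, follow each bleach with an image at the next round's settings, before restaining. The fraction left is (post-bleach intensity − background) / (pre-bleach intensity − background), provided both images use identical settings. Measure this yourself, since the persistence has only been described qualitatively. Any other azide dye or bleaching agent needs its own test.

Fifth, omit the Ki-67 antibody from one adjacent section and score it normally. The percentage of EdU nuclei called positive there estimates your false-positive rate.

Finally, divide EdU-positive, Ki-67-negative nuclei by all EdU-positive nuclei in each embryo, and compare genotypes using those new values.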